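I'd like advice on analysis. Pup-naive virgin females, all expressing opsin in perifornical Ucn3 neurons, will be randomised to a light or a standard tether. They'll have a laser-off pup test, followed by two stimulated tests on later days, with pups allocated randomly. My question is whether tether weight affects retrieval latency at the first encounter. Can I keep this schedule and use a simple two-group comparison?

Differences between pups might worry a reviewer, but random allocation prevents them from systematically favouring either tether. Your schedule also resembles a known trap, in which an early trial trains the animal and blunts a later intervention. In virgins, one unstimulated encounter can establish parenting that Ucn3 activation no longer overrides, probably through learning, so suppression is underestimated.

That may well happen to your mice. But your endpoint is recorded at the first encounter, before any laser session, and nothing they do afterwards can change it. You aren't estimating suppression at all.

Keep the schedule. Take one latency per female from that opening test, retain non-retrievers as censored at the time limit, and compare the two tether groups with a log-rank test.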